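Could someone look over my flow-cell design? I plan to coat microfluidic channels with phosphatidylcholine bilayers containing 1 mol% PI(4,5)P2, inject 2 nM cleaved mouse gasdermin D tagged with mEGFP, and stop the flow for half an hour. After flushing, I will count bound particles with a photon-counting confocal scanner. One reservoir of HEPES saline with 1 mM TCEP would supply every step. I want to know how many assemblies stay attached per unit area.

**Best answer:** Take the TCEP out of that reservoir. With this protein, concentration and lipid mix, half an hour in 1 mM TCEP leaves fewer spots after washing, so your scanner would report a count lowered by the buffer. DTT and 2-mercaptoethanol do the same. Labs differ on this effect, so run two channels from one cleaved batch, with and without TCEP at equal pH, plus an uncleaved blank. Compare particles per area first, then brightness. Run without TCEP unless its channel stands well above the blank and at least equals the untreated channel on both.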